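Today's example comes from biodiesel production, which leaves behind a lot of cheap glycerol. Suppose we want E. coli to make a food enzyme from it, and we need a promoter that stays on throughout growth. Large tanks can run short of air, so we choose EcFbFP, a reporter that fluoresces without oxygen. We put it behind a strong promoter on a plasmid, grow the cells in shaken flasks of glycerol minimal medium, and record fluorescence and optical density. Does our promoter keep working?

If you simply divide fluorescence by OD, you may throw away a good promoter. Under these conditions, the ratio for EcFbFP, or its relative PpFbFP, can sink while promoter activity holds steady, and glycerol makes this worse than glucose does. Part of the reason is that the protein gets degraded. Cells may also make it faster than they can supply its flavin, though that is unproven.

So your most important move is to change the reporter and check the replacement. Use iLOV, and build a YFP or GFP version with the same promoter, vector and host. Grow them side by side in your glycerol medium, with good aeration because the benchmark needs oxygen. If the promoter is inducible, try several inducer levels.

Excite iLOV at 450 nm and read at 495 nm. Take fluorescence/OD, subtract that ratio for nonexpressing cells, and call the result c. The subtraction matters because iLOV is only about an eighth as bright as EGFP.

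Next, find the straight stretch of each culture's ln(OD) curve. Its slope is the growth rate, μ, and comparing these rates reveals burden. Over that stretch, fit ln(c) against time to get the slope s. Net fluorescence production per biomass is c(μ + s). A slope near zero means steady state, one near −μ means no net production, and anything steeper requires loss beyond dilution.

When may you blame the promoter? Only when the benchmark shows the same trend. If it doesn't, run Western blots on equal biomass from three exponential-phase times. Fading bands suggest degradation or reduced synthesis, while steady bands with fading fluorescence suggest missing flavin. Then change reporters, or find conditions where they agree.

Remember that the evidence covers one strain over about one doubling, with the decline shown for one strong promoter. And before you trust iLOV numbers from an airless tank, check them against mRNA.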